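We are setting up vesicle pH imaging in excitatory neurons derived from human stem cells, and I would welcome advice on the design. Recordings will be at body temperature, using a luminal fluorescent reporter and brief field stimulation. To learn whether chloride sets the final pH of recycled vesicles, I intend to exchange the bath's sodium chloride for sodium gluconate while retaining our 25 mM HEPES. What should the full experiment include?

Prepare five baths: chloride and gluconate, each with 5 and 25 mM HEPES, plus methanesulfonate with 25 mM. Your original pair cannot distinguish chloride loss from a joint effect of substitute and buffer. At room temperature, glutamatergic vesicles in mouse hippocampal cultures stall in gluconate with ordinary HEPES, yet finish acidifying, slowly, in low buffer or methanesulfonate. Look for the same behaviour in your warm human cultures.

Change baths shortly before imaging, scale the baseline-subtracted traces to the end of stimulation and fit where they settle. Compare each with chloride at the same buffer concentration, then follow the result.

If only gluconate in 25 mM HEPES stays elevated, conclude that low chloride alone does not alter final pH. If every bath permits full recovery, draw the same conclusion and examine the rates. If low-buffer gluconate and methanesulfonate disagree, treat the difference as dependent on the solution used. If all three replacement baths leave a plateau, check vesicle retrieval and free calcium, and claim a chloride requirement only if neither accounts for it.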